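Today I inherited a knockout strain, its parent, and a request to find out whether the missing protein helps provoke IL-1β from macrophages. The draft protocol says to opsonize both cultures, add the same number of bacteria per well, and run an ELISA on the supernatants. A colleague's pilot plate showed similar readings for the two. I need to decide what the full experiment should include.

The protocol fixes what I add, but I don't know what gets inside. If the knockout is eaten more readily, sheer numbers could make up for a weaker stimulus. Repeating the pilot would just repeat that bias.

So I need uptake and IL-1β for each strain, both opsonized and untreated. I'll check growth in the medium, plate the inocula, spin, and wait 30 minutes. After an hour in an antibiotic that I've confirmed kills both, I'll wash, lyse, and plate. Recovered colonies divided by input colonies, times 100, gives percent uptake. Inside/outside staining will catch bacteria killed too quickly to count. Sister wells kept in antibiotic will give me later cytokine and survival together.

Would extra knockout inside prove masking? It wouldn't, since bacteria can signal from outside and opsonization itself can lower release. My deciding control is therefore cytochalasin D, with the block verified for both strains under both conditions. Equal release, extra knockout inside, and a fall on blocking would suggest a concealed contribution. If blocking changes nothing, I can't invoke uptake. Until then, I'll record the question as unresolved.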